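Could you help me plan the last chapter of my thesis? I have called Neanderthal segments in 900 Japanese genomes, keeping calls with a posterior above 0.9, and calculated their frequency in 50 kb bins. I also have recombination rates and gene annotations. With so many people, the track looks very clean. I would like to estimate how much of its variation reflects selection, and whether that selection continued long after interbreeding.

First find out how much of that track survives a change of caller. For ancestry this old and rare, expect maps to match poorly over tens to hundreds of kilobases and well only above several megabases. Even 900 genomes cannot restore a segment missed in every carrier. Segments are also longer and easier to find where recombination is low, which can make Neanderthal DNA look favored.

1. Run two more callers. From each, make tracks from mean posteriors and from several cutoffs, where possible. This matters most, since your 0.9 cutoff could determine the sign of your answer.
2. Interpolate everything onto an even genetic-distance grid, because you are asking about timing. Log-transform recombination if it is highly variable.
3. Run a maximal overlap Haar wavelet transform on each chromosome to separate the scales that your bins mix.
4. At each scale, take the mean squared coefficient as the variance, and correlate coefficients between tracks to obtain ρ. Combine the chromosomes containing that scale by length, and get errors by leaving out one at a time.
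5. Compare ancestry tracks first, and mark where they agree.
6. Then compare each with recombination. A scale adds ρ√(pq) to the overall correlation, with p and q its shares of the two variances. The remainder comes from among-chromosome and leftover scaling terms.

A positive ρ that survives every caller, cutoff and a check for gene density supports selection against introgression, though callers can share errors. Drift gives no systematic correlation, so ρ² at reliable scales is a rough minimum for selection's share of variance.

Timing will be harder. Early and late selection can both leave broad correlations. Fine ones point to prolonged selection on many loci, but your map is weakest there. If they are negative, detection bias is the likely, though unproven, explanation. You can probe it by running your callers on neutral simulated genomes.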